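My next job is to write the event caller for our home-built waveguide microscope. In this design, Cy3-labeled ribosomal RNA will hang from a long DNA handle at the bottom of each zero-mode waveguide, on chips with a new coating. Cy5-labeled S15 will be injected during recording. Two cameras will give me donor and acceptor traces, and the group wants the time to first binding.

I should expect some acceptor traces to wander with no donor drop. That happens with E. coli S15 in waveguides, and here it could trip a midpoint FRET cutoff too early.

Why does it happen? Surface-stuck protein is the likely explanation, but the matter is unsettled. Protein on our DNA handle, beyond FRET range, could look the same. Either way, I need to require a donor drop.

For wandering traces, I'll mask donor blinks and bleaching and compute M = acceptor × (donor − D0)², taking D0 as the median upper donor plateau. Each trace gets one threshold clear of noise, initially one eighth to one quarter of bound M where stray signal is lowest.

M isn't proven more accurate than manual adjustment, or established on our coating. I'll compare it with the midpoint, waviest traces included, and run a donor-labeled nonbinding mutant at the working protein concentration. Mutant events would send me back to blinks, D0 and the threshold. None of this identifies the source. If the methods agree I'll keep the cutoff, and if its calls lack donor drops I'll use M.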